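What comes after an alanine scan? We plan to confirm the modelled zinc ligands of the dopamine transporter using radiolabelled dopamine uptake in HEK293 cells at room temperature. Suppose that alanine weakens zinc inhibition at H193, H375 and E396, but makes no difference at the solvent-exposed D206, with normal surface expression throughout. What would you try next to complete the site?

Best answer: You'd be choosing further tests because the straightforward one failed to support a prediction. Keep trying more intrusive changes and one may well do something, simply through what it introduces. At D206, a positive charge or a metal-binding thiol can shift inhibition, and you'd complete your site with what is probably the wrong residue. Findings vary between groups, so check in your own cells.

A lysine, cysteine and glutamate series is worth making, since silence throughout would strengthen the case for dropping D206. But a severalfold shift with lysine or cysteine can't establish coordination. The alanine result would still cast doubt on the contact, without disproving it.

So reopen the model. Make D191A and titrate it from submicromolar to millimolar zinc beside D206A, wild type and a mutant lacking an essential ligand. Name the fourth ligand only after measuring how far each aspartate lies from zinc in experimental structures.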